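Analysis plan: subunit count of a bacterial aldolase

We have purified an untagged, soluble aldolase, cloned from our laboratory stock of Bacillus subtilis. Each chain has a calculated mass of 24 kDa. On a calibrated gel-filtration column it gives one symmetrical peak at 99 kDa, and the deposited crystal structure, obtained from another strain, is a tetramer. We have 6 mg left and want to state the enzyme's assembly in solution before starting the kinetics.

We will treat the tetramer as provisional. Elution depends on hydrodynamic size, the column dilutes the sample, and rapidly exchanging species merge. Calibration alone can leave about 25% uncertainty, and a compact or dissociating 144 kDa hexamer could elute where ours does. The first four steps will carry the decision.

1. We will sequence our construct and align it with the crystallised protein, looking especially for cysteines. A single strain-specific cysteine can change the assembly. This seems uncommon, but it is cheap to check.

2. We will run SDS-PAGE with and without reductant. A 48 kDa band that disappears on reduction would indicate disulfide-linked dimers, which may build larger assemblies. We would then compare native masses with and without DTT, or test a variant lacking the cysteine.

3. We will weigh individual species by native mass spectrometry in volatile buffer, treating abundances as relative, and by mass photometry near 100 nM. Photometry misses species below 30–40 kDa, including our monomer. Multi-angle light scattering is our fallback, although it averages unresolved species.

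4. We will cover roughly 0.2–40 µM by mass spectrometry, measuring immediately after dilution and again later. Shifting proportions will indicate equilibrium, and for any monomer–dimer step we will fit Kd = [monomer]²/[dimer]. Constant proportions of coexisting species will suggest covalent or kinetic trapping.

5. If we collect small-angle X-ray scattering data, we will fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average mass and inherits concentration errors.

6. AlphaFold Multimer will only propose candidates. We will try several copy numbers and inspect models with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and cysteine effects.

After checking that the methods agree at comparable concentrations, we will report each species with its concentration, buffer, redox state and sequence variant.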